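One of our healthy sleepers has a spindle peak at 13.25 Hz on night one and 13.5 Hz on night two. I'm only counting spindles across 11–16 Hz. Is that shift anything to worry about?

No, a 0.25 Hz shift is within ordinary night-to-night and measurement variation. If your spectra use 4 s windows, it is exactly one frequency bin, so a tiny change can tip the maximum from one bin to the next.

Both peaks sit comfortably inside 11–16 Hz, so the shift should have no meaningful effect on your counts. Keep the same band, channels and detector settings for both nights, and compare spindles per minute of artifact-free N2 (or N2 and N3 separately), since raw counts depend on how long the person spent in each stage.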